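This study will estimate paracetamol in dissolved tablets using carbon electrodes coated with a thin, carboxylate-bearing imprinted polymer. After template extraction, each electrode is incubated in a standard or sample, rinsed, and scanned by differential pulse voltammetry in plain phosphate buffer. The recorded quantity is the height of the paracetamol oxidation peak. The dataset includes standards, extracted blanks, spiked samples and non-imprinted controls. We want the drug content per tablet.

A dissolved redox probe reports binding only while the extracted film still hinders its reaction. Thin anionic films may barely impede ferrocenedimethanol or hexaammineruthenium once emptied, which favours ferricyanide in assays based on blocking. Here, however, the current comes from oxidizing the captured paracetamol itself, so no barrier to a probe is required.

We will use ordinary calibration. We will subtract the extracted blank, regress peak height on concentration within the linear range, interpolate the samples and convert to tablet content using volume and dilution. Spikes will assess recovery, and controls will indicate nonspecific uptake.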